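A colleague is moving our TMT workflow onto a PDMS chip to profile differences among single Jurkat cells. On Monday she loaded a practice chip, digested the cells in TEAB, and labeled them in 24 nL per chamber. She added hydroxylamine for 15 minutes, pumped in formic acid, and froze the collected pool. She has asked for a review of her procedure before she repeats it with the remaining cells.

Each cell's signal comes from whatever labeled peptide makes it out of its chamber. In PDMS, her hydroxylamine and formic acid sequence can discolor channels and form bubbles that obstruct that exit.

For the repeat, she should quench with 8 nL of 200 mM Tris at pH 8, shake for an hour, and only then add 32 nL of 10% formic acid. Tris avoids the problem without a buffer change.

How widely this affects different chips is uncertain. She should inspect Monday's chip for darkening and make sure a Tris blank remains transparent.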